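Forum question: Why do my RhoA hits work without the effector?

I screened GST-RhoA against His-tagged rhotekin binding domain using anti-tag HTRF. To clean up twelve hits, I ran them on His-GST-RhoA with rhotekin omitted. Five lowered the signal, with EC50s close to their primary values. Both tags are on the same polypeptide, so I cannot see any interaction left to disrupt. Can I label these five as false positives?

Best answer: Not yet, because RhoA is still there for them to bind. GST dimerises, so some signal may pass between molecules, and a RhoA ligand might alter that. The mechanism is unproven, but one binding event could explain both EC50s.

Hold the five and add a His-GST control. Match His-GST-RhoA to your primary signal, then use His-GST at equal concentration with the same buffer and antibodies. Run full curves in all three assays. With R = 10,000 × (665 nm signal / 620 nm signal), percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Check the 620 nm channel for optical effects.

Anything inhibiting His-GST at roughly its primary potency goes. If His-GST stays flat, test the compound on GST-free RhoA by SPR or thermophoresis, alongside hits that spared both controls. You need that measurement because evidence for this pattern is sparse, and aggregated or denatured RhoA could look the same. Finish with endogenous co-immunoprecipitation, corrected for bait recovery, and a cellular RhoA activity assay.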